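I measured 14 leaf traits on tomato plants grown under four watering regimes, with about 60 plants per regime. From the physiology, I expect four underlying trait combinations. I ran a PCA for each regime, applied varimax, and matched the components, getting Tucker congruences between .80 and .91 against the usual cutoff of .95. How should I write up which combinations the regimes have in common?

Writing "none" could wrongly turn estimation error into biology. Each PCA absorbs its own noise, and rotation can blend shared with regime-specific patterns. Even rotated to maximal congruence, exactly shared components can miss .95 roughly half the time.

Instead, force sharing and see what it costs, using common and cluster-specific simultaneous component analysis. Standardize within regimes and model each as Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, with 4−s common loading columns in C and s specific columns in Bᵢ.

Start C from pooled PCA and Bᵢ from each regime's residuals. Take the SVD Xᵢ[C, Bᵢ] = UDVᵀ and set scores Fᵢ = √nᵢ·UVᵀ for nᵢ plants. Update C by regressing the stacked data on common scores, and Bᵢ by regressing each regime on its specific scores. Repeat until convergence.

Record explained variance R(s) for s = 0 to 4. Maximize [R(s)−R(s−1)]/[R(s+1)−R(s)], inspecting the curve too, since this cannot select endpoints. Report C as shared if little fit is lost relative to s = 4. Reliability with only four groups is untested, so compare starts and neighboring solutions.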